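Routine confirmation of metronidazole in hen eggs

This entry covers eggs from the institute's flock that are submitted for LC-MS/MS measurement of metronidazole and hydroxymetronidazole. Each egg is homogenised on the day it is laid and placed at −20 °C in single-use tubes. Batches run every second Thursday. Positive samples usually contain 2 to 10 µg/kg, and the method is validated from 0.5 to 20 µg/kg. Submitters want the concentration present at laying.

These residues fall substantially when eggs spend weeks in a refrigerator. Here, samples are frozen on the day of laying and measured within about two weeks. Both compounds are stable for a month at −20 °C, so the ordinary procedure applies.

1. Thaw one tube per egg, mix it and extract it promptly. Mixing makes the test portion representative.

2. Add deuterated internal standards at the start of extraction, so that they compensate for preparation losses and matrix effects.

3. Use the usual matrix-matched calibration from 0.5 to 20 µg/kg. It brackets the expected concentrations, so no extra concentration step or lower standard is needed.

4. Run blank egg and a freshly spiked control with the batch. These check for contamination and show whether the extraction worked.

5. Confirm each peak by retention time and ion ratio, because other egg components can produce interfering signals.

6. Report the concentrations as measured, with storage time and temperature. They represent the eggs at laying, and a negative has its usual meaning at the method's detection limit.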